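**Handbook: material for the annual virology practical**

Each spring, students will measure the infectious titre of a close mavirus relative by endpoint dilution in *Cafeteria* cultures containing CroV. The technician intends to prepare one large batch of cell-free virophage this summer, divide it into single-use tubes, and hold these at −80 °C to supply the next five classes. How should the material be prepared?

Students given those tubes would score every well negative, because freezing and thawing abolishes the free virophage's infectivity. Ice may damage the particles, or salts concentrated during freezing may disrupt them.

1. Filter fresh lysate twice at 0.22 µm to exclude CroV.
2. Inoculate RCC970, a host without CroV-inducible virophages. Allow a week for integration, passaging 1 mL into 20 mL every other day.
3. Select cultures at 0.1–0.3 virophage copies per host genome by qPCR, to favour single insertions.
4. Seed 0.3 cells per 200 µL well to obtain clones. After a week, freeze those positive for virophage polymerase B.
5. Reactivate thawed cells with CroV at a multiplicity of infection (MOI) of 0.01–0.1, and refilter at 90% cell death or more.
6. Yields are generally small, so amplify in unmodified RCC970 (virophage MOI at most 0.01, CroV MOI 0.1) and refilter.
7. Before retiring live stocks, verify replicate recoveries by sequencing and CroV dependence, with CroV-infected RCC970 as the negative control.

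Bank the cells, and give each class refrigerated filtrate under two weeks old.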